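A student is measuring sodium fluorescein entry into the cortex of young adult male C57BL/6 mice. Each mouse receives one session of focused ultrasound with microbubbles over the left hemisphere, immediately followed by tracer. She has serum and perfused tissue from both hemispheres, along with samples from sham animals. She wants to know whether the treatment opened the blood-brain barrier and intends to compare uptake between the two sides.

**1. When does a single treatment become a problem in fluorescein leak experiments?**

It can happen when leak is induced by systemic lipopolysaccharide (LPS). One evening injection may do little at 3 mg/kg and cause deaths at 5 mg/kg. The alternative is 2 mg/kg intraperitoneally, an hour into darkness, two days running, with measurement 24 hours after the last dose. Findings vary across laboratories, so anyone adopting it should first check leak and survival in a small group.

**2. Does that concern apply to this student?**

It does not, because her mice receive ultrasound. Oscillating microbubbles open the barrier mechanically, locally and within minutes. She is not relying on a body-wide inflammatory illness to produce leak, so one session is appropriate.

**3. How should she proceed?**

She should analyze the samples as intended. After correcting for dilution, she divides fluorescein per gram of tissue by fluorescein per microliter of serum, then compares hemispheres within each mouse. A consistent excess on the treated side, absent in shams, supports barrier opening.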